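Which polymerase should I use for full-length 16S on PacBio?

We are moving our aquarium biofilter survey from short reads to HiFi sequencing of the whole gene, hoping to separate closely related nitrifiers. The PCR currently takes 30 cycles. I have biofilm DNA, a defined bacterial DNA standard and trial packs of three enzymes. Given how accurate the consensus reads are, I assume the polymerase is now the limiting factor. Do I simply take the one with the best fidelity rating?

That rating leaves out chimeras. They form in the PCR tube when an incompletely extended strand anneals to a related template and is finished there. PacBio consensus will then read the hybrid very accurately. Denoising deals with most base errors, but chimera callers miss many hybrids, especially those between close relatives. Neither fidelity nor processivity tells you which enzyme makes the fewest.

Use your trial packs on the standard and a couple of biofilm extracts, at 30 cycles and at two lower settings. Collect the standard's reference sequences, including every distinct 16S copy, and compute all two-parent crossovers. Call a read from the standard chimeric when a crossover beats its best single reference by three bases or more. Express that count as a percentage of all the standard's reads. Check base errors on the rest, before and after denoising, and see how many of the chimeras your usual software finds.

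Pick for few chimeras, low denoised error and sufficient full-length product, then cycle as little as you can. Rankings from short amplicons may not hold for the whole gene, and your biofilms may give different percentages from the standard.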